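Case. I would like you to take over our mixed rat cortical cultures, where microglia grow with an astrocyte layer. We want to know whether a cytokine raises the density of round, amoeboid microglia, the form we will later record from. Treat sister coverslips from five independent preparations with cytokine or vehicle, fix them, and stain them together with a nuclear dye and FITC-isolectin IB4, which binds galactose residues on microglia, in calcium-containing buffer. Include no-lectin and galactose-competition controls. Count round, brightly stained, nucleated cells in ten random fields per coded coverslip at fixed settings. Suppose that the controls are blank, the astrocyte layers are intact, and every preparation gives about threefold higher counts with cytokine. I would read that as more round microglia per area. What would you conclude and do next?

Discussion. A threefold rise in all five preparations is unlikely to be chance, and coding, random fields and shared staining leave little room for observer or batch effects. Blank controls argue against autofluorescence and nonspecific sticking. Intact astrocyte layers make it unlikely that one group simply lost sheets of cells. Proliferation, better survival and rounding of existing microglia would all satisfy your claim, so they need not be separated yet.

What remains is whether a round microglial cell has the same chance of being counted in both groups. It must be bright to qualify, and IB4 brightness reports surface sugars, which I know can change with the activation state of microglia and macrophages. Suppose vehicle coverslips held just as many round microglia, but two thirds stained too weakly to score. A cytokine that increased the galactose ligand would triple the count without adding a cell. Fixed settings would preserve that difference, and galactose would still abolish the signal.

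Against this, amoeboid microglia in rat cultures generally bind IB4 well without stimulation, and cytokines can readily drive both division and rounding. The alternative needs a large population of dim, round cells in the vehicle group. Is there any reason to expect one? The microglia that tend to stain faintly against an astrocyte layer are the ramified ones, and your endpoint leaves those out by definition. You are counting the round, amoeboid form, which is the form this lectin shows best. The buffer supplies the calcium it needs, and sister coverslips were stained together, so the vehicle cells had the same opportunity to bind it. A few borderline cells might shift the ratio slightly, but it is implausible that two thirds of the round cells went unseen in all five preparations.

Faint ramified cells would matter if you were claiming more microglia in total, or proliferation, because a cell that merely rounded up would look like a new arrival. For your question, that cell is a real addition to the round population and another one you could record from. A second marker would therefore be answering something you have not asked.

I would conclude, as you do, that the cytokine raises the density of round, amoeboid microglia about threefold. I would report the paired vehicle and cytokine densities with the five preparations as the replicates, describe the result as a change in round cells per area, and go ahead with the recordings using the same treatment.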